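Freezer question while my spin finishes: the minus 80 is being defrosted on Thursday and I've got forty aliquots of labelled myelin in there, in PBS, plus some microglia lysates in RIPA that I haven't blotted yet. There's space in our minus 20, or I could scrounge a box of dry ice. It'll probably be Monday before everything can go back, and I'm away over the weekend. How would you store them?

I'd put both in the minus 20. Four days there is fine for labelled myelin in PBS and for RIPA lysates destined for ordinary blots. A box of dry ice can run out between Thursday and Monday with nobody to top it up, and a thaw would do far more harm.

Just check that the freezer isn't frost-free, since those warm up periodically. Move the tubes quickly, on dry ice if it's handy, and put them at the back in a closed, labelled box to keep the myelin dark.

If it is frost-free, or the lysates are for phosphoproteins, borrow a box's worth of space in a neighbouring lab's minus 80. Failing that, you can heat the lysates in sample buffer as you would for loading, then keep them at minus 20. I'd only rely on dry ice if someone agrees to check and refill it daily.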